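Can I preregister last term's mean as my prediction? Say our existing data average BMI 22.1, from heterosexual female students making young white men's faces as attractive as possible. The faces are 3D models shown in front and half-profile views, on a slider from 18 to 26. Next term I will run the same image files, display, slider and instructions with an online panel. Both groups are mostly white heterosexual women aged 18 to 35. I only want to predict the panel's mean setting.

Yes, use 22.1.

Reusing a setting goes wrong when the way the faces are presented changes. Women adjusting young white men's faces around BMI 22 set two-view 3D models about 1.4 units heavier than matched frontal photographs. If your earlier number came from photographs, you would want the same raters to adjust both versions so that you could measure the offset before carrying it over.

Your earlier number comes from the very 3D files you will show again, with the same views, range and question. Anything those images or that slider contribute to the setting is already in your 22.1. Adding 1.4 would push a sound prediction far too high. The only change is from students to similar women online, and that moves the mean by only about a tenth of the format gap.

You can proceed in the ordinary way.

1. Average each student's settings across faces, and calculate the mean and standard deviation of those rater averages.
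2. Register 22.1 as the expected mean. For an approximate 95% prediction interval, use 22.1 ± 2 × SD × √(1/n₁ + 1/n₂), where n₁ and n₂ are the old and new numbers of raters. Allow a further tenth or two of a unit for the recruitment change.
3. Run the task as planned, with the same eligibility criteria and exclusion rules.
4. Average within each online rater, then across raters, and report the difference from the student mean with its confidence interval.

Describe the outcome as the mean setting on this task. A value so near the slider's midpoint cannot by itself tell liking that weight from not minding much about weight, but your forecast is the same under either reading. Preregister 22.1 with no correction and no extra calibration block.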